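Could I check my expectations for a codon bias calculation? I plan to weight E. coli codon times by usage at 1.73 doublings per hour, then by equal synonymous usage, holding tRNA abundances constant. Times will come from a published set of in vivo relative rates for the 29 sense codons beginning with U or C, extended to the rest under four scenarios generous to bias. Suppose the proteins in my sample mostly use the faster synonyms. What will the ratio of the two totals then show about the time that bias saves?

The equal-usage total divided by the actual-usage total will come out above one, and the excess estimates how much longer translation would take without bias. If that ratio is R, bias saves a fraction 1 − 1/R of the unbiased time. I'd expect a modest gain, probably tens of percent.

The direction follows because equalizing usage moves weight from faster codons to slower ones within each amino acid. For a rough illustration, take two synonyms differing threefold in time, with the faster used 80% of the time. The average rises from 1.4 to 2.0 units, giving a ratio of about 1.4 and a saving of 30%.

I do wonder about all four scenarios resting on the same 29 measurements, since any errors would carry into each. But a common scale error cancels in the ratio, and scattered errors partly average out across many codons. To reverse the result, the fast and slow rankings would have to be broadly wrong. To hide a severalfold benefit, the measurements would have to greatly understate the differences between synonyms across many common amino acids. Nothing here suggests either, so I'd use the rates as planned.

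Your extrapolations favour bias, and so does keeping a tRNA pool matched to the original usage. I'd report the four ratios as a range of generous estimates of the elongation time that bias saves at 1.73 doublings per hour.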